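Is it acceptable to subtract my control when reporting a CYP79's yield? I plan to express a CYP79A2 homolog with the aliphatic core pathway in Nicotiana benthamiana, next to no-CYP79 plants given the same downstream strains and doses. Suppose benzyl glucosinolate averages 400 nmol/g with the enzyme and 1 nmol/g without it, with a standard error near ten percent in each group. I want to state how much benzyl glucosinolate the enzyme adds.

Yes, subtraction is fine for those numbers.

It causes trouble when a product is close to the level in the no-CYP79 control. Background glucosinolates in these leaves can disappear when an active CYP79 is added, so deducting the control can understate the enzyme's output by up to the whole background. For a minor product, that can be the entire signal.

Your supposed yield is four hundred times the background. If the background persisted completely, the enzyme's contribution would be 399 nmol/g, and if it vanished completely, it would be 400. That gap is a quarter of one percent, against a standard error of about 40 nmol/g. Nothing you conclude depends on which is true, and loss of background could never create such an excess. You don't need a range or a microsomal assay to support this claim.

Give the two measured means, say that the aliphatic core pathway was co-expressed because yield depends on it, and subtract as planned. You would report that the enzyme adds about 400 nmol/g, with the usual standard error.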